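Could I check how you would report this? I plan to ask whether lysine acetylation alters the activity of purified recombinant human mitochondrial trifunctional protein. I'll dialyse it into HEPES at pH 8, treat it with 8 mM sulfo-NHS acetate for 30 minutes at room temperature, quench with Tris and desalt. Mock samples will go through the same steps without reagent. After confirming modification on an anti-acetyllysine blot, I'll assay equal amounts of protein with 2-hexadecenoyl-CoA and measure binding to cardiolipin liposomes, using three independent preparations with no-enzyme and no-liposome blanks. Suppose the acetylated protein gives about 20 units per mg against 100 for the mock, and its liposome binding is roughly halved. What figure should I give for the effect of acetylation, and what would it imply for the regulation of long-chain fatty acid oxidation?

My first thought is how much acetylation this produces. Sulfo-NHS acetate at 8 mM and pH 8 will be in large excess over protein amines at ordinary concentrations, so I would expect it to modify a large share of the accessible lysines, removing dozens of positive charges per αβ pair. In mitochondria, most sites are acetylated on roughly a percent of molecules or less. The blot would be strongly positive in either case, so it cannot tell me whether the mimic is realistic.

Could that much modification explain both results? I think it easily could. Lysines help bind CoA phosphates and anionic cardiolipin, and they form salt bridges. Wholesale neutralisation should weaken membrane binding and could loosen or unfold the complex. Equal protein would then not mean equal intact enzyme. The reagent can also react with N-termini, tyrosines and cysteines, potentially including the thiolase nucleophile, although that last reaction matters mainly if the readout depends on thiolysis.

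I also wonder about the handling. Dialysis could remove stabilising detergent, and the desalting resin could retain some of this membrane-associated protein, but the mock and protein normalisation largely cover that. HEPES does not compete appreciably for the reagent, and desalting removes Tris and released sulfo-NHS. None of these is a likely source of a fivefold difference.

I would therefore report that treatment with 8 mM sulfo-NHS acetate lowered specific activity by about 80% and liposome binding by about 50%. I would give no figure for physiological acetylation and infer nothing yet about fatty acid oxidation, because extensive nonspecific modification is the likeliest explanation. To test regulation, I would titrate the reagent far lower or use acetyl-CoA, measure site occupancy by mass spectrometry, and check assembly and folding by size exclusion and thermal melting. Inhibition of intact enzyme at realistic occupancy, reversed by SIRT3 with NAD+, would support a regulatory role.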